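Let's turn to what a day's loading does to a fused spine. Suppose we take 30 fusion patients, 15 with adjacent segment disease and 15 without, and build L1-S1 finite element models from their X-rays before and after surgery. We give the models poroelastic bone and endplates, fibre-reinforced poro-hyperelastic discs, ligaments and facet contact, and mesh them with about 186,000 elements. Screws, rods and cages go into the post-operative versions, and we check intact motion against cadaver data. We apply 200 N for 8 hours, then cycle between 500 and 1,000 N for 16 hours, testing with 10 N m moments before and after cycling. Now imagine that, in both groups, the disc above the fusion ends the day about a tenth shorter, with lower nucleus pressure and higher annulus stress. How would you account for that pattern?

Poroelastic theory was developed for saturated soils. It assumes a permeable solid skeleton whose pore fluid initially carries the load and then drains. A hydrated disc between permeable endplates has these properties, and the fibre-reinforced hyperelastic formulation accommodates its large, directional strains.

Unlike simple soil, however, a disc also retains water osmotically. If swelling pressure is omitted, the model could overstate drainage and understate overnight recovery. Reversing the pattern would require swelling to outweigh the increased load, which is implausible when a resting 200 N rises to an average of about 750 N. This concern affects the magnitude, and a tenth is roughly physiological.

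The pattern is therefore best explained by consolidation. Sixteen hours of compression, never falling below 500 N, expels fluid through the endplates and annulus faster than it returns. The disc shortens, nucleus pore pressure dissipates, and load transfers to the solid matrix, particularly the bulging annulus, and to the facets. Both groups show this because they share the same loading and tissue mechanics. Fusion may amplify it, but an unfused disc would also consolidate, so any contribution from surgery or link to adjacent segment disease must come from differences in magnitude between pre- and post-operative models and between groups.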